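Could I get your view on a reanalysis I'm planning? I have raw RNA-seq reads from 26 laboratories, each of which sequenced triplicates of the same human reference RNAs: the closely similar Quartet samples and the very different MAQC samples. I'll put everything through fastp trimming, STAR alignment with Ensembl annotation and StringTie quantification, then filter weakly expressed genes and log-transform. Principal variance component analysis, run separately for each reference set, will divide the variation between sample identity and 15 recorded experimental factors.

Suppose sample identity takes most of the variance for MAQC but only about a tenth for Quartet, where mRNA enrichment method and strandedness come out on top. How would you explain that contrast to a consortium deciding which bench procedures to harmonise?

Principal variance component analysis reports shares of a total, so the share assigned to sample identity depends on how different the samples are. The MAQC materials differ greatly across thousands of genes, whereas the Quartet materials are lymphoblastoid lines from one family. As an illustration, technical variance of 9 units beside biological variance of 81 gives identity 90%. The same 9 units beside biological variance of 1 gives it 10%, with no change in laboratory performance.

The leading factors also make physical sense. Poly(A) selection and ribosomal depletion recover different amounts of non-polyadenylated and unspliced RNA, while strandedness determines whether reads from overlapping antisense genes can be separated. Both produce systematic, gene-specific shifts that can easily exceed the differences between relatives.

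One concern is that 15 factors are spread over only 26 laboratories, and choices such as kit, enrichment and strandedness travel together. This could move variance between correlated factors and blur their exact ranking, so they should be cross-tabulated. It cannot plausibly create the contrast between reference sets, because the same laboratories measured both. A wrong strand setting in StringTie could also inflate the strandedness term, but orientation is easily confirmed from the alignments.

The consortium should be told that broadly the same technical variation is dwarfed by large biological differences and dominates subtle ones. Good MAQC performance therefore does not establish that small expression differences can be compared across sites. Enrichment method and strandedness are the first procedures to harmonise, with Quartet-like references run in each batch to measure the improvement. The one-tenth share describes expression levels pooled across laboratories, and individual laboratories may still resolve the Quartet samples well, since consistent protocol biases largely cancel in ratios measured within a site.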